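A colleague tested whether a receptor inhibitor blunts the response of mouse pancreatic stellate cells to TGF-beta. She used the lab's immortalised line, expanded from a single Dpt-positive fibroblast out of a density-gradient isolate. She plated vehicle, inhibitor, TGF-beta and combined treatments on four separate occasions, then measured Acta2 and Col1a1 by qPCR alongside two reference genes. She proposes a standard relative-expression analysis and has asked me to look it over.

Her analysis can go ahead. The concern with gradient-derived stellate cells arises in primary preparations, where mesothelium can be carried along in large numbers despite reassuring retinoid, lipid-droplet, FABP4, EPCAM and CD45 results. An expression difference may then reflect a changing mixture, which is why those preparations need mesothelial markers measured and may need SCA1 selection. Her cells, however, all descend from one identified fibroblast. Any mesothelial cells in the original isolate were left behind at cloning, so there is nothing for an extra sort to remove.

She should confirm that the reference genes are stable across treatments, average the technical replicates, and subtract the mean reference Ct from each target Ct. She can then model these ΔCt values with TGF-beta, inhibitor and their interaction, treating occasion as a block. The interaction tests whether the inhibitor changes the response. Provided amplification efficiencies are close to 100%, she can report fold changes as 2^(−ΔΔCt) with confidence intervals, and describe the conclusion as applying to this line.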